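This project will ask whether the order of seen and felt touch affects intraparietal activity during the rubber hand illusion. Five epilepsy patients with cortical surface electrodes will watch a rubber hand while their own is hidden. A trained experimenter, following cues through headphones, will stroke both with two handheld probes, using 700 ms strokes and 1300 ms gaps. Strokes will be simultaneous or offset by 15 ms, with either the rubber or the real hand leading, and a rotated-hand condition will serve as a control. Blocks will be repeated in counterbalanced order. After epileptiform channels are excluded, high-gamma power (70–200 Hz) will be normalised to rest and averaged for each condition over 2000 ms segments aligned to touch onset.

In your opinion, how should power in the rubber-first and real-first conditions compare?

Any order effect depends first on whether the intended order is actually delivered. An experimenter moving two handheld probes to auditory cues will probably vary the interval between contacts by roughly 20 to 50 ms. Such scatter would matter little for a conventional 500 ms asynchrony, but here it equals or exceeds the 15 ms offset. Even with a perfectly maintained mean offset, a standard deviation of 30 ms would reverse the order on about 30% of strokes. In practice, the mean itself is doubtful, because the two hands tend to move together and a 15 ms lead is too small to monitor reliably. The rubber-first, real-first and simultaneous conditions will therefore overlap heavily.

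Perfect delivery would still leave a very weak manipulation. The illusion tolerates mismatches of roughly 200 to 300 ms, so both orders should be bound as synchronous touch. Neurons can be sensitive to small timing differences, but the two conditions differ by only 30 ms against a 700 ms stroke. Averaging power over the entire 2000 ms cycle would discard small latency shifts and dilute any brief difference at onset.

Rubber-first and real-first power should therefore be practically indistinguishable, and similar to the simultaneous condition, although all three may exceed the rotated-hand control at illusion-sensitive electrodes. That null result would not show that intraparietal cortex is indifferent to order, because order has scarcely been manipulated. Testing the question requires larger offsets in both directions, such as 150, 300 and 500 ms, with contact sensors on both probes and time-resolved analysis aligned to measured contact. If 15 ms is itself of interest, the strokes must be delivered by actuators with verified millisecond precision.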